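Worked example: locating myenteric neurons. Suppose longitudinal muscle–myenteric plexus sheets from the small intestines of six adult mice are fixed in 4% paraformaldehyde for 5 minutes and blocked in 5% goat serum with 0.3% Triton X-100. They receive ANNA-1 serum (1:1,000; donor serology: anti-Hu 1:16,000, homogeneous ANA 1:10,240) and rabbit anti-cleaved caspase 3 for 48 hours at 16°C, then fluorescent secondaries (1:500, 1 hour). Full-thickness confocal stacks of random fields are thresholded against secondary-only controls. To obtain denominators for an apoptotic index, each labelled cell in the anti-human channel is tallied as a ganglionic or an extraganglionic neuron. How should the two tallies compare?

Nearly all myenteric neurons lie within ganglia, so a specific Hu stain should give a large ganglionic tally and a very small extraganglionic one. If the counts came out wrong despite clean controls, the place to look would be the primary reagent, because secondary-only tissue never encounters the other antibodies in the donor's serum.

This serum contains a homogeneous antinuclear antibody with a titre of 1:10,240. At 1:1,000 it is about ten times more concentrated than its endpoint, comparable to the sixteenfold margin for anti-Hu. Titres do not transfer exactly between assays, but homogeneous ANA typically recognises DNA, histones or nucleosomes, which are highly conserved in mice. Light fixation, Triton and a 48-hour incubation give it good access, and goat serum will not block this specific binding. Nuclei of smooth muscle, glia, interstitial cells and macrophages are therefore likely to exceed the secondary-only threshold. Neurons may remain recognisable by their cytoplasmic Hu, but the rule counts every labelled cell.

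The extraganglionic tally will probably exceed the ganglionic one, potentially severalfold, because full-thickness stacks include the abundant longitudinal muscle nuclei. Glia will inflate the ganglionic tally too. Neither is a valid neuronal denominator, and caspase-positive non-neuronal cells could also enter the numerator. The staining should be repeated with a monoclonal anti-HuC/D or ANA-free anti-Hu, using a nuclear counterstain to confirm that muscle nuclei are negative. Ganglionic neurons should then dominate.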